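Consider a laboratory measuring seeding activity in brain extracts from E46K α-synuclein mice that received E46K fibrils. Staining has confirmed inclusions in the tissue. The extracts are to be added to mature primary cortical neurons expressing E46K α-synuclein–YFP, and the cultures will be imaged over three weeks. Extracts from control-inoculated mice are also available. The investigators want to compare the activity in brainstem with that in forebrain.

The matched reporter is a sound starting point here. Such extracts can go undetected in rapidly dividing lines such as HEK293T, where daily division is thought to dilute slow aggregates. In those cells, a full-length reporter combining E46K with the accelerating A53T mutation is preferred. Mature neurons do not divide, so this dilution cannot occur and gives no reason to alter the construct.

The investigators should proceed as planned. They add equal amounts of extract protein from each region to replicate wells and treat parallel wells with the corresponding control extracts. At each time point, they divide total aggregate fluorescence by the number of living neurons and subtract the control value. They then compare regions within each mouse, using doses that do not saturate the response.

The usual controls still apply, particularly because reporter requirements in neurons are not well established. An extract with confirmed inclusions should give a signal. Possible leftover inoculum, calculated as injected mass times the fraction of brain loaded divided by well volume, should fall well below the detection limit of a fibril titration.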